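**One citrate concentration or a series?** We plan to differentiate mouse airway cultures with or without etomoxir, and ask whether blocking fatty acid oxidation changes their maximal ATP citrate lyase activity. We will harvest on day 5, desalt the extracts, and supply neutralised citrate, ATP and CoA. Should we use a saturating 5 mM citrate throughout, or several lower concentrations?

**Best answer:** Many would worry about metabolites carried over from the cells, but desalting removes those.

Supplying a precursor after a metabolic block resembles a rescue, and rescues mislead when the precursor itself harms the outcome. Citrate or acetate at 5 mM can stop airway differentiation, possibly through feedback on fatty acid oxidation. Findings vary between labs, so anyone feeding it to cultures should check the supplement alone, and test acetyl-CoA shortage separately by restricting its production.

That problem requires living cells that are still choosing their fate. Yours will be lysed before they meet the added citrate, which can no longer affect what they become.

Use 5 mM throughout, since saturation is what a maximal rate calls for. Measure initial rates, subtract the usual blank without CoA, and normalise to protein.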